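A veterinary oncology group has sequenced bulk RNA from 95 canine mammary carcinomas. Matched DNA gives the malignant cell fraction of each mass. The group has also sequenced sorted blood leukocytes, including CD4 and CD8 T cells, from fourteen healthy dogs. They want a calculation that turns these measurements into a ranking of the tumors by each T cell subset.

RNA from different cells adds together. For gene g, tumor expression is therefore Y_g = Σ_c f_c X_gc + e_g, where X_gc is expression in reference cell type c, f_c is its relative abundance, and e_g is whatever the references cannot explain.

To keep e small, choose immune genes negatively correlated with purity (r ≤ -0.2, P ≤ 0.05) and batch-correct tumors and references together. Take median profiles, keeping just one of any types correlated at 0.9 or more. Discard the union of each reference's top 1% of signature genes, which have high variance. Then minimize Σ_g (Y_g − Σ_c f_c X_gc)² on the linear scale, subject to f_c ≥ 0.

Now consider moving an amount δ from CD4 to CD8 with everything else fixed. The prediction changes by δd_g, where d_g = X_g,CD8 − X_g,CD4. Until a coefficient reaches zero, the best shift is

δ = Σ_g e_g d_g / Σ_g d_g².

Similar references make the denominator small. A gene that is extreme in the tumor makes one e_g huge, even if it was too modest in blood cells to be trimmed. That gene then sets δ, raising one subset and lowering the other. Variation in δ between dogs produces anticorrelation.

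It follows that the offending genes must be sought in the tumors:

1. Compute Pearson's r between the two subsets across tumors.
2. If r ≤ -0.3, take the highest remaining signature gene from each tumor.
3. Delete their union from all tumors and references, so every dog is scored on identical genes.
4. Refit, and repeat until r > -0.3. Rank tumors within each subset using this fit.

Report deletions and initial and final correlations. Check that deletions are few, and combine T cells if distinguishing markers vanish or anticorrelation persists. The threshold is a heuristic from human tumors and does not follow from the algebra. Reaching it validates nothing, so compare the rankings with stained canine sections.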